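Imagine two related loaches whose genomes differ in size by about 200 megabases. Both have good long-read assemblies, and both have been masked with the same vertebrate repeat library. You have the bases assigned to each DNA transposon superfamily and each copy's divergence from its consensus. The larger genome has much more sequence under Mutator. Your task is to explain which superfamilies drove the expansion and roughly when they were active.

It is tempting to subtract the totals, plot the divergences and announce a Mutator burst. But the masking program takes its names straight from the library. If one abundant family is misnamed, all its megabases and its entire age peak are credited to the wrong superfamily. Tightening the cutoff leaves that name untouched. Vertebrate Mutator labels have a record of lacking protein support, so we establish identity first.

Start by collecting the consensus of every contributing family and translating it in all six frames. Compare the products with trusted transposases covering the diversity of Mutator-like elements, or MULEs, and other superfamilies, particularly their relatives hAT and P. Remove the entries under examination from that panel, or they will vouch for themselves.

Now comes the step that decides the answer. Add each candidate by profile alignment to a curated alignment of the DDE catalytic domain, and look at it. The two aspartates, the glutamate and the conserved blocks around them must line up. Put doubtful sequences that align into a maximum-likelihood tree. Leave out those that cannot be aligned, because their placement would mean nothing.

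Structure can only back you up. MULEs usually duplicate 8 to 11 bases of target, their inverted repeats may be long or missing, and a zinc finger is insufficient. A family with no recognisable transposase needs termini and target site duplications shared with a validated family.

Next, search both assemblies by tBLASTn with one transposase from each known clade, and put new finds through the same examination. Check that divergent MULEs you withheld pass too, and revisit any superfamily seen in just one loach.

Only now total the bases and plot divergence by superfamily, showing unconfirmed families separately. If no Mutator family survives, write "none confirmed" and footnote the raw amount. Those repeats may still explain the expansion, and could even be decayed MULEs, but you must describe it as an expansion of unclassified repeats.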